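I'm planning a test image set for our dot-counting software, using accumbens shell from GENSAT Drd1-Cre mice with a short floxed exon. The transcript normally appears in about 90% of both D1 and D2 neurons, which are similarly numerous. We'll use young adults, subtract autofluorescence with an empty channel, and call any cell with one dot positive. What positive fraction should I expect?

Most people would worry about pigment granules posing as dots, but your empty channel covers that.

My concern is that your expected answer rests on one marker selecting one population. Such rules often admit other cells in tissues or stages where they weren't established. A surface profile that yields glial progenitors from spinal cord, for instance, yields mostly neurons from embryonic rat dorsal forebrain.

Your extra cells would be D2 neurons. Simple halving predicts 45%, but this driver can clear a floxed mRNA from most shell D2 cells too, possibly through Cre expression earlier in life. You might get only about a quarter positive and blame sound software. That estimate rests on a single gene, so allow for selective deletion as well.

Establish the answer before benchmarking. Co-label Drd1 and Drd2, and hand-score both types blind alongside Cre-negative and germline-null sections. The Cre-negative tissue tells you whether D2 cells are spared. The null tells you how much of the remainder is background, which at one dot can be about a fifth of all cells.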